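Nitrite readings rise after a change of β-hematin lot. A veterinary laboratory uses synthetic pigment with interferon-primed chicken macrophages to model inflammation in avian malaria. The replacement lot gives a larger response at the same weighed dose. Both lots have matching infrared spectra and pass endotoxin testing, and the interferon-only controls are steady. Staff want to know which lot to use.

Most people first dilute the new lot until the readings match. This conceals a possible difference in crystal size, which infrared cannot detect. In a mouse macrophage line, clumped nanocrystals roughly triple IFNγ-induced nitric oxide, while parasite-sized crystals double it. Bird cells may behave differently.

Examine both lots by scanning electron microscopy and Cu Kα diffraction. Accept uniform 0.8–1.0 µm crystals with (031) and (131) half-maximum widths near 0.3°, allowing for instrument broadening. Widths around 0.8° point to nanocrystals.

Replace failed lots. Stir throughout hemin dissolution and a 20-minute dropwise addition of propionic acid to about pH 4, then anneal unstirred at 70°C for 18 hours. Wash, dry and recheck.

Compare lots at 5, 25 and 50 µg/ml, with and without interferon, expressing 24-hour nitrite relative to interferon alone.

The weaker lot is not necessarily closer to nature. Lipid-bearing natural pigment can exceed acid-precipitated material, though the evidence is sparse and omits crystal size. Test it against your accepted lot at equal heme doses.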